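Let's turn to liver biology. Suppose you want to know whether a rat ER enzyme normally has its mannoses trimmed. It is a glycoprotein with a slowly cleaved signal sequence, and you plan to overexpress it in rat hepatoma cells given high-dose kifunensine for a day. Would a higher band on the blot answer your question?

It would not settle it. Mannose is your first expectation, but similarly treated human cells overexpressing EDEM1 can show a shift that outlasts N-glycan removal. Your rat enzyme might too, so check.

Denature vehicle and drug samples, and run each with and without PNGase F on a single gel, keeping the digests adjacent and comparably loaded. If digestion erases the difference, assign it to N-glycans. If the difference survives even exhaustive digestion, report that something else contributes, and treat an uncleaved signal sequence as just one possible explanation.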